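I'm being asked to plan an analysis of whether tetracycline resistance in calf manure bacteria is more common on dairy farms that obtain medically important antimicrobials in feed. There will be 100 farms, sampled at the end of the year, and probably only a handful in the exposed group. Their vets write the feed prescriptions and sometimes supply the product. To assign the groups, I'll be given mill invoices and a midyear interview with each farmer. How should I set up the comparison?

Everything depends on getting the groups right. I'm tempted to call a farm unexposed when its invoices and interview both show nothing, but both can miss the same buyer. Premix from the vet bypasses the mill. Why interviews also miss such farms isn't known, though mine can't cover the second half of the year. With only a handful exposed, a few misplaced farms could change my result considerably. The undercount is known from Québec dairies, so I'll check whether ours have it.

Before looking at resistance, I'll request prescriptions and premix sales from every practice each farm uses, including handwritten and still-valid older prescriptions. I'll match prescriptions to deliveries or vet sales, and deliveries back to prescriptions, leaving ionophores aside. Any purchase or reported use puts a farm in the "obtained" group. Unfilled prescriptions get their own list. I won't call the group "treated", since buying doesn't prove feeding.

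I'll move any extra buyers across and then run the comparison. If I can't get the records, I'll report the exposed count as a minimum and state that the comparison group may contain buyers.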